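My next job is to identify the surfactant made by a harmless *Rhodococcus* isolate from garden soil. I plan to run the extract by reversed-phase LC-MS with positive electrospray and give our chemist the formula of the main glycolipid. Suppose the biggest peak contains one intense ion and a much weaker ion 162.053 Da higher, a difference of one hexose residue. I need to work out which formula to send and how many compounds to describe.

Sending the heavier formula straight away could give our chemist one sugar too many and write off the real product as a fragment. I know of a precedent in Arctic *Pseudomonas* extracts, where weak di-rhamnolipid ions elute with the matching mono-rhamnolipids, but NMR of the purified peaks shows just one sugar. The suspected cause is sugar attachment in the source. It is unsettled whether other glycolipids do this, so I'll use that case as a starting point and check mine.

Better mass accuracy or a hexose loss in MS/MS won't help, since neither shows what existed before ionization. I'll first confirm that my gradient separates related standards with identical chains that differ by one sugar. Then I'll overlay my two ion traces and look for a separate peak of the heavier compound. Because this is a different glycolipid class, I'll also purify the main peak and count its sugars by NMR, using the anomeric signals and their integrals.

If the count fits the lighter formula and the weak ion only coelutes, I'll send that formula and flag the heavier ion as a suspected artifact.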